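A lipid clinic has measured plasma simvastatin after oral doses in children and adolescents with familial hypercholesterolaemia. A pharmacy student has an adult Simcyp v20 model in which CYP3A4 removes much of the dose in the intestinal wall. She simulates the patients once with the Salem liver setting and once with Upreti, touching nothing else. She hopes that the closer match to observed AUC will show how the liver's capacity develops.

**1. What would a quick verdict from these two runs get wrong?**

It would credit the liver with a difference partly caused by the intestine. By default, Salem comes with maturing intestinal CYP3A4 and Upreti with no intestinal ontogeny. When gut extraction is high, halving gut activity can nearly double predicted AUC, making a sound liver curve look poor.

**2. What should she run instead?**

She needs six simulations, pairing each liver setting with a maturing, a flat and an Upreti intestine. She types in every gut curve, reusing Upreti's hepatic parameters for the third, and leaves CYP3A5 ontogeny alone. Exporting each organ's abundance by age confirms that the entries took effect.

**3. What may she then conclude?**

She can prefer the pairing whose predicted/observed ratios for AUC, Cmax and trough lie nearest one and show little slope against age. If changing the intestine reverses the liver ranking, her oral data cannot answer her question. Using Upreti throughout has only slender support from tacrolimus, and findings vary between groups, so she must test it for simvastatin.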